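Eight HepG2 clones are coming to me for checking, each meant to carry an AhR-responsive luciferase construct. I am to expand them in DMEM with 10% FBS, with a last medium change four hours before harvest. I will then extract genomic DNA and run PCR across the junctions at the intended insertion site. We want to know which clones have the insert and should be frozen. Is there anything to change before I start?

The ordinary approach is to harvest straight from growth medium, and I should consider whether that could mislead me. It can when the readout is AhR activity. In at least one HepG2 reporter line, four hours in serum-free DMEM gives a couple of hundred times the PBS signal or more, dark storage notwithstanding, and FBS reduces that erratically. For comparing agonists, I would dose in calcium- and magnesium-free PBS or pure adult human serum, then verify the order in the other fluid and by CYP1A1 mRNA.

But my template is genomic DNA. An insertion junction is present whether the receptor is idle or fully active, so background induction cannot change which clones give a band. Swapping fluids would add handling and tell me nothing.

What I need are the normal PCR controls: parental HepG2 DNA, a no-template reaction, and an endogenous locus to show that each extract amplifies. I'll keep DMEM with FBS, harvest as planned, and freeze the clones that give both junction products at the expected sizes.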